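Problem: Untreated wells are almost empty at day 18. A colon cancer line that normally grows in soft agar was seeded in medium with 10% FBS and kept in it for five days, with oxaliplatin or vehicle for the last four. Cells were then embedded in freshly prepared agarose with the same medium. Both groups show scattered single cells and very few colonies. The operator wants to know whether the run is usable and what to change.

Agar colony counts reflect how cells were cultured before harvest as well as the conditions in the gel. Several days of reduced serum can, at least in some cells, leave controls nearly blank in a technically sound assay. Here the cultures had 10% FBS from seeding, so that explanation does not apply and another serum control would add nothing. Treat this as an ordinary failed run.

1. Check the harvest viability and dilution arithmetic, since dead or sparse cells give empty wells.
2. Check the gel. A workable format is 0.35% low-melting agarose over a 1% base. Cool the top mixture to about 37 °C before adding cells, because hot agarose kills them.
3. Look for dried or shrunken gels, and review feeding and incubator humidity.
4. Confirm that this stock can still form colonies by plating it beside an earlier passage known to do so.

Correct any fault and repeat the same drug and vehicle comparison. Draw no conclusion about oxaliplatin until the vehicle cells grow.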